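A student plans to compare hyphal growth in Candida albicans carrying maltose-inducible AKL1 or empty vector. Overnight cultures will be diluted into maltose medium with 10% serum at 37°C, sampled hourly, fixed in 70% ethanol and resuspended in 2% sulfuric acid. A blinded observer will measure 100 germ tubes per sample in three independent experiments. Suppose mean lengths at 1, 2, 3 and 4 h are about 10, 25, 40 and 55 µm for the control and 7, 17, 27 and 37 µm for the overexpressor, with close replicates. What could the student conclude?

My first question is whether the shorter germ tubes grew more slowly or simply started later, since a fixed sample records both effects together. The time course lets me separate them. The control adds 15 µm each hour, while the overexpressor adds 10 µm. If the only difference were a delay, I would see parallel lines with a constant gap, but the gap widens from 3 to 8 to 13 to 18 µm. Explaining that by timing alone would require a lag of 12 minutes at the first sample and 72 minutes at the last. When I extrapolate both lines to zero length, I get roughly 20 minutes for the control and 18 for the overexpressor, so their apparent starting times are practically the same.

I also wonder whether late germinators could keep adding short tubes to the overexpressor samples and flatten the mean. That would need substantial recruitment throughout all four hours, at just the pace to keep the line straight. Serum at 37°C usually triggers most cells within the first hour or two, so I think this is unlikely to account for a one-third difference.

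Could the ethanol and acid distort the lengths? Both strains receive the same treatment, and the cell wall largely preserves tube length. Shared shrinkage would change the absolute rates slightly while leaving their ratio intact, and I see no reason for one strain to shrink about 30% more than the other.

I would conclude that inducing AKL1 overexpression slows hyphal elongation by about a third under these conditions, from roughly 15 to 10 µm per hour between 1 and 4 h, with no sign of delayed germination. The student can report these as population-average extension rates, supporting a role for Akl1 in restraining hyphal elongation.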